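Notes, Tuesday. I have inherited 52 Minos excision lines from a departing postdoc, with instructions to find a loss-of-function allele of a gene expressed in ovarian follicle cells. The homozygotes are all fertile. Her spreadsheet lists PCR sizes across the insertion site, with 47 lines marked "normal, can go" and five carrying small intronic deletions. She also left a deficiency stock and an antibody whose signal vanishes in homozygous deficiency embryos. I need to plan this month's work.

What does "normal" actually tell me? Only that one short stretch has roughly the right length. A line could have lost the element, kept its exons and still make no detectable protein. I cannot guess the odds, so I will look.

All 52 stay. I will stain their ovaries first, including positive and negative controls in each batch. Lines that repeatedly stain poorly get a complementation test over the deficiency. Those that fail get sequenced end to end, introns too, against the parental chromosome. My eventual control must also show normal protein and phenotype.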